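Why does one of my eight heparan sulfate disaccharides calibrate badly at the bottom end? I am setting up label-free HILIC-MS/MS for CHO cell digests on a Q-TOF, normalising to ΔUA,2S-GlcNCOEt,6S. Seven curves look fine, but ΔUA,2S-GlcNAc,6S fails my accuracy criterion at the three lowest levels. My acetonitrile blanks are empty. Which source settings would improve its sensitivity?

Most people retune the source, but better ionisation also amplifies background. Your internal standard closely resembles that analyte and can feed its channel, making it fail well before the fragile trisulfated disaccharide.

Before any calibrants, inject internal standard alone at half, normal and double strength, in replicate. If the ΔUA,2S-GlcNAc,6S signal scales accordingly, use the least spike that remains precise, or try another lot. Then estimate detection as 3.3 times the standard deviation of the spiked blanks' area ratio, divided by the calibration slope. Return to tuning if those blanks show nothing.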